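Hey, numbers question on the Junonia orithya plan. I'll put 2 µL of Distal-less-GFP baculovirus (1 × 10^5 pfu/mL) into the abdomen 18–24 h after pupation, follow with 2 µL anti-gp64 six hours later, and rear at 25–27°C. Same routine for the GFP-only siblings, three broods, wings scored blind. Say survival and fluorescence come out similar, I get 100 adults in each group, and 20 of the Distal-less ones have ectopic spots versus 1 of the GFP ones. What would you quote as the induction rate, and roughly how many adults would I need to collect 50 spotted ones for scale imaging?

The raw frequencies are 20% with Distal-less-GFP and 1% with GFP alone, and subtracting them is fair only if the background damage is comparable. Wounding can produce ectopic patterns in butterfly wings, and infection or GFP expression could conceivably disturb scales. Here, however, the injections are abdominal, and the siblings receive the same punctures, viral dose, antibody and rearing. Those shared effects together yield about one spotted adult per hundred, far short of twenty.

The cancellation could fail if the Distal-less virus infected wings more heavily, or if the groups lost different animals before scoring. Either difference would have to be large to produce a twentyfold contrast. Similar fluorescence argues against a much heavier infection, and similar survival gives no sign of substantial selective loss. The fusion and free GFP need not be equally bright per infected cell, so the matching is approximate, but nothing here suggests a mismatch on the scale required. The Distal-less construct is the likeliest cause of the excess.

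The figure to quote is ectopic spots in 20% of surviving adults (20/100, with a 95% interval of roughly 13–29%), against 1% in controls. The induction above background is therefore 19 percentage points, with an interval of roughly 11–28. Collection depends on the observed 20%, so 50 spotted animals require 50/0.20, or about 250 adults from the Distal-less treatment. That number gives only about even odds of reaching 50, whereas 300 gives a little over 90% if the true rate is 20%. A rate near the bottom of the interval would require closer to 400. A sensible plan is about 300 adults, divided by the observed survival fraction to obtain the number of pupae to inject.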